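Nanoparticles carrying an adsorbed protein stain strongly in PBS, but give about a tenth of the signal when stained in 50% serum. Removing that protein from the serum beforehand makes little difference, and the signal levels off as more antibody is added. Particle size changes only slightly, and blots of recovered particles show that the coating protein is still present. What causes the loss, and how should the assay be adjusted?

The likeliest cause is masking by loosely associated serum proteins, the soft corona, which can hide epitopes while the coating stays in place. A tenfold drop is plausible in 50% serum, even after depletion. Depletion argues against competition from soluble protein, the plateau against insufficient antibody, and the sizing and blots against major aggregation or complete displacement. A masking layer need barely change the diameter.

To test it, compare particles stained in PBS, stained in serum, exposed to serum then washed and stained in PBS, and stained and washed before serum exposure. If the last two match PBS, the medium is reversibly hindering antibody binding. That fits masking without proving it, so measure residual free target, as incomplete depletion gives the same pattern. Persistent loss after washing suggests a tightly bound layer or protein exchange. If prestained particles dim immediately in serum, check for optical interference. Also quantify the blot per particle, since a visible band can conceal partial displacement.

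For the assay, titrate separately in PBS and depleted serum for an hour at 37°C and report both plateaus, because PBS alone can greatly overstate accessibility in serum. Prepare controls and standards in the same serum concentration, and make sure the weaker signal clears an antibody-only blank.

If you only need retained epitopes and washing restores the signal, add two gentle washes and stain for an hour in PBS with 0.1% BSA. If washing doesn't help, try a polyclonal antibody or another epitope, and measure total coating separately using labelled protein or quantitative blots.

If the aim is to predict targeting, the loss may be the biologically relevant result. Confirm it with receptor binding in serum. If that also falls, try attaching the protein through a PEG spacer and passivating the remaining surface, then retest in serum.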